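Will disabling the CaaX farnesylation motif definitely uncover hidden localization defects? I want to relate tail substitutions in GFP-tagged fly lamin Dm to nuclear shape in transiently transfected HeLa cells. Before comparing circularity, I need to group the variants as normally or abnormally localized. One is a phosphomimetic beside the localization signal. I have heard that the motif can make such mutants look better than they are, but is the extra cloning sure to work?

Yes, for one phosphomimetic beside that signal it works in human cells. The mainly nuclear mutant turns predominantly cytoplasmic, while wild type still reaches the nucleus. Some other Dm phosphomimetics reveal nothing extra, so test each variant.

Express every variant and wild type in HeLa with and without working CaaX. Score cytoplasmic and rim signal against the matching wild type at similar expression, because disabling CaaX weakens rim targeting anyway. Rims alone could put a defective variant in your normal group. For the shape analysis, admit only variants that match in both backgrounds to that group.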